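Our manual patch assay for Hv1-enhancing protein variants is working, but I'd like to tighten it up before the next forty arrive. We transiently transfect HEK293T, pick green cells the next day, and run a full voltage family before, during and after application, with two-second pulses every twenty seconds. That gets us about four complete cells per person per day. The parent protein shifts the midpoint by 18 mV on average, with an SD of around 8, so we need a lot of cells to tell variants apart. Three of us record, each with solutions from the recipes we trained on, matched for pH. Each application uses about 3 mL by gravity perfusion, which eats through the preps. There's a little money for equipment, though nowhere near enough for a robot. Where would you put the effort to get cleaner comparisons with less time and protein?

I'd put the effort into shared solutions, a shorter protocol and local perfusion, in that order, and spend the money on the perfusion.

1. Use one recipe and shared batches. Matching pH doesn't match buffer capacity, and proton depletion distorts Hv1 midpoints. A reasonable standard is 100 mM MES at pH 6.5 inside and 100 mM HEPES at pH 7.5 outside, with TMA methanesulfonate to about 300 mOsm and 2 mM magnesium. Put 1 mM EGTA in the pipette only. In HEK293T cells, external EGTA or EDTA itself shifts activation negative and can leave an enhancer little to add. Split your existing parent data by operator and bath chelator to see how much scatter the recipes might explain. Masking may vary by protein, so compare plain bath, parent, 1 mM EGTA and both together before settling the recipe.

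2. Replace the three families with a test pulse near the foot of the activation curve every ten seconds. Take a short family at baseline and at plateau, and reserve washout for promising variants. Check on the parent that this reproduces the shift from your full protocol in the same bath.

3. Buy a small valve manifold with a 100 to 250 µm outlet placed beside the cell. At 50 to 100 µL per minute, a two-minute application uses 100 to 200 µL. Keep tubing short, and skip BSA as a carrier because albumin can enhance Hv1. A puffer pipette uses even less for scarce preps, but makes switching harder.

4. Narrow the expression range. Choose dim, isolated cells, agree on limits for current size and series resistance error (under 5 mV), and reject cells whose reversal potential drifts. Log bath temperature too. A stable or inducible line is worth starting if more batches will follow.

5. Run the parent daily and spread each variant across operators, blinded. If washout is complete, compare parent and variant on the same cell in alternating order. Use a concentration near the parent's EC50, since saturation hides potency differences.

Then screen in two stages, with three or four cells per variant and full replication for the best eight or so. Test those on Hv1 H140A, which binds zinc poorly, to check that you aren't just selecting better zinc scavengers. Resolving a 10 mV difference at 80% power takes about eleven cells per group at your present SD, but about five if you get it down to 5 mV.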